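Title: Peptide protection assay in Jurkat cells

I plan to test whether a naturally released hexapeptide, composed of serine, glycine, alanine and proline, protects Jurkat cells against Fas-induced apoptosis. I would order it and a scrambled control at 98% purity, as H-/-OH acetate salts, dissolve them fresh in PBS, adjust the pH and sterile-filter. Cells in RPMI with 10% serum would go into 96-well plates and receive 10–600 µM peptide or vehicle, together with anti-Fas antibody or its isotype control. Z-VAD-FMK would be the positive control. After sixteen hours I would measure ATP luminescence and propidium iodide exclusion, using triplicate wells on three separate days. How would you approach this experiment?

Protection here would appear as more ATP and more cells excluding propidium iodide, so I am wondering what else could produce that pair. Luminescence depends on cell number, metabolism and luciferase activity. A degraded peptide could supply serine and glycine and modestly support growth, but RPMI already contains both, and the scramble supplies identical residues. Peptide with isotype antibody would also expose a growth or luciferase effect, and neither would readily restore membrane integrity in dying cells.

Could something accompanying the peptide matter at 600 µM? Acetate salts avoid the main concern about trifluoroacetate, the pH is adjusted, and the added osmolarity is roughly a milliosmole or two per litre. These residues offer no reactive thiol, visible chromophore or strongly hydrophobic stretch, so quenching, precipitation and heavy filter losses seem unlikely.

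Timing deserves a thought because early apoptotic cells still exclude propidium iodide. After sixteen hours of effective Fas stimulation, though, many Jurkat cells should have lost both ATP and membrane integrity. The vehicle wells will show whether killing occurred, and Z-VAD-FMK will show whether rescue is detectable. An inactive peptide should simply track vehicle and scramble on both measurements.

Serum peptidases could shorten exposure and hide weak activity. However, the peptide is fresh, spans a wide dose range and is present when receptor signalling begins. Free termini also suit a naturally released fragment, and capping them would test a different molecule. Degradation therefore limits how broadly I would read a negative result without undermining the experiment.

I would go ahead as planned. I am reasonably confident that the existing controls cover the plausible ways of being misled, and I would read a dose-dependent improvement in both measurements, beyond that of the scramble, as evidence of sequence-dependent protection from Fas-induced death at sixteen hours.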